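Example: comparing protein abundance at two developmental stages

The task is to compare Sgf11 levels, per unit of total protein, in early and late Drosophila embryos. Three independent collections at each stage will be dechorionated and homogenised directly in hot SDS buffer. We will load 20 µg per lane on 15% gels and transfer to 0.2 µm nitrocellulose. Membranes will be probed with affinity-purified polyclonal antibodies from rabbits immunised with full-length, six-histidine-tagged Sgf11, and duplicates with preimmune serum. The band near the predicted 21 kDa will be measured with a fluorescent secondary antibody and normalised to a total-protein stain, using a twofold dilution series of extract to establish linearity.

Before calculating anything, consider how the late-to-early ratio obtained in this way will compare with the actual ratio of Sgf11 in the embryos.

The measured late-to-early ratio should be close to the actual ratio of Sgf11 per unit of total protein, within ordinary blotting error.

Each step treats the two stages alike. Hot SDS rapidly inactivates proteases and solubilises nuclear as well as cytoplasmic protein, so a change in Sgf11's location should not change its recovery. A 15% gel resolves a 21 kDa protein well, and a 0.2 µm membrane retains it. Total-protein normalisation matches the quantity being asked for and avoids relying on a housekeeping protein that might change during development. The dilution series establishes the range in which twice the protein gives twice the signal.

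One might wonder whether the band belongs to another protein. Preimmune serum tests only for reactivity present before immunisation, so it cannot exclude this entirely. However, an interfering protein would have to bind the affinity-purified antibodies, migrate at almost the same position as Sgf11, and supply a substantial share of the signal. Cross-reacting bands elsewhere in the lane would not enter the measurement, and antibodies against the histidine tag have no tagged protein to find in these embryos. Nothing described suggests such a coincidence, so a discrete band of the expected size, absent with preimmune serum, can reasonably be measured as Sgf11.

To calculate the ratio, subtract local background from each band and divide by that lane's total-protein signal. Average the three collections at each stage, then divide the late mean by the early mean, reporting the uncertainty across collections. For illustration, normalised means of 0.6 late and 1.2 early give 0.5, meaning that late embryos contain about half as much Sgf11 per microgram of protein. A twofold change like this should be readily detectable, whereas a difference of roughly 10 to 20% may be lost in the variation between replicates.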